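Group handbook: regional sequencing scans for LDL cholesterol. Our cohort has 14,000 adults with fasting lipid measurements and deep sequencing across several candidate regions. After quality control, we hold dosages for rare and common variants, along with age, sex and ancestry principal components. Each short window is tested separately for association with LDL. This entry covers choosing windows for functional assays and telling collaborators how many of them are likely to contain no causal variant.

1. Cluster variants in tight linkage. Association cannot reliably distinguish them, so interpret them together.

2. Make knockoffs, which are synthetic negative controls, by sequential regression. Predict each dosage in turn from correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the predictions. Do not substitute hidden Markov model knockoffs unchecked. With our marginal tests they can exceed the target false discovery rate (FDR), even at the recommended 50 states and after rare variants are removed. They probably capture too little of the signal that null windows borrow from causal ones. This failure is not established for joint scores such as lasso coefficients.

3. Create M = 5 sets jointly. Selection becomes more stable, and the minimum number of discoveries at target q falls from 1/q to 1/(Mq).

4. Obtain −log10(p) identically for all real and knockoff windows. Include age, sex and ancestry components, as knockoffs alone leave stratification in place.

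5. Subtract the median of each window's other scores from its highest. Among differences of at least t, count real winners R and knockoff winners K. Accept real winners at the smallest t meeting (1 + K)/(M × max(1, R)) ≤ q. Knockoff wins stand in for the errors we cannot see.

6. Validate the generator and score together on our genotypes, since the case for sequential knockoffs rests on limited simulation. Confirm that correlations across clusters persist when one variant is swapped for its knockoff. Put hundreds of simulated traits with known, realistic effects through the full pipeline. Average the share of selected windows without a causal variant, entering zero when nothing is selected. Repeat at several distance tolerances to distinguish near misses. Permuted LDL values will not serve, because they contain no signal to borrow.

7. Give collaborators q times the list length as a rough count only after step 6 passes. Rerun older hidden Markov model results where possible, because there is no general correction factor. Otherwise, supply the simulated FDR or state that the target is nominal and the true rate may be higher.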